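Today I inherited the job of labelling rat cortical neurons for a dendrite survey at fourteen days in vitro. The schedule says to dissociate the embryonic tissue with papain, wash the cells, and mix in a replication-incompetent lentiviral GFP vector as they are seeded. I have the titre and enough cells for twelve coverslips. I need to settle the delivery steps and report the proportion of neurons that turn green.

The standard approach is to add vector alone, and its weakness shows in established cultures. Neurons that have matured for days acquire a hyaluronan-rich covering that seems to restrict access, so some transducible cells stay dark. In that situation I would consider fresh hyaluronidase at 10–30 U/mL, left on with the vector for at least two days.

My cells, however, meet the vector at seeding. They will just have been dissociated and washed, with no time to rebuild that covering. Day fourteen is only when I image them, and matrix laid down after entry cannot block delivery. The enzyme would have little to remove, and disturbing hyaluronan could affect the neurite growth I am measuring.

I'll therefore follow the schedule as written. The vector volume is the cell number multiplied by the intended multiplicity of infection, divided by the titre. I'll mix that into the suspension, omit Polybrene because of its toxicity, and plate and feed normally. At the endpoint I'll stain for NeuN and divide the number of double-positive cells by all NeuN-positive cells.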